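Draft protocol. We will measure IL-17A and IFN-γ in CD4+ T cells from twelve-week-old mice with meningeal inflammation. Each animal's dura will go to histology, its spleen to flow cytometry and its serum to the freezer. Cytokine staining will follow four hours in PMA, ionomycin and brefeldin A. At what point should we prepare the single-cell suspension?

Comments. Freeing cells from an organ and then demanding work of them calls for thought, because the handling itself can change their performance. Even tissue dissociated on ice for sequencing switches on stress genes.

For this to cost you the assay, the freed cells must tolerate stimulation poorly. That is reported for mouse dura, which is therefore stimulated whole and digested afterwards to preserve viability. Your duras, however, go to histology. The cytometer receives spleen, whose plentiful lymphocytes are routinely and successfully stimulated in suspension. Use the standard order.

1. Press the spleen through a 70 µm strainer, lyse the red cells and wash.
2. Stimulate the suspension for four hours at 37°C with PMA, ionomycin and brefeldin A.
3. Stain for viability and surface markers, then fix, permeabilize and stain for cytokines.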